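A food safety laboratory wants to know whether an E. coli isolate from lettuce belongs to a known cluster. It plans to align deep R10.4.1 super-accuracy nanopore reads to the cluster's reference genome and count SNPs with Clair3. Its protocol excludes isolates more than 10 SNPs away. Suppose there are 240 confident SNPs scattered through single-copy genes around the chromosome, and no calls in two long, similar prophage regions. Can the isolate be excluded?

The answer follows from how a SNP count is produced.

First, an aligner places each read where it best fits the reference. The caller then examines the bases stacked at each position and reports the differences it finds convincing. A real difference that lacks convincing support adds nothing to the count.

Second, recall where such omissions matter. In a pair of long, similar repeats in E. coli ATCC 25922 that differ densely from the reference, Clair3 and most other callers miss dozens of real SNPs despite deep, accurate reads, probably because reads land on the wrong copy. Declaring a repeat identical to its reference therefore requires ample reads that are anchored in unique flanks and match throughout. Without that support, one would try Medaka or an assembly and leave the copy unresolved in the meantime.

Third, divide the true distance into two parts:

D = U + R

Here U is the number of SNPs in single-copy sequence, and R is the number in repeats, whether called or missed. Clair3's standard calls are appropriate for measuring U with these reads.

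Fourth, R cannot be negative, so D must be at least U. Recovering missed SNPs can only move the isolate further from the reference. For a threshold T, the repeats can therefore affect the verdict only when U is at or below T.

Finally, put in the numbers. The 240 confident calls all lie in single-copy genes, so D is at least 240, against a threshold of 10. If the prophage regions match perfectly, the isolate is over the limit. If they conceal dozens of differences, it is further over. The exclusion makes no claim about their sequence, and extra work on them could not change it.

Use the Clair3 calls as they stand and exclude the isolate from the cluster.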